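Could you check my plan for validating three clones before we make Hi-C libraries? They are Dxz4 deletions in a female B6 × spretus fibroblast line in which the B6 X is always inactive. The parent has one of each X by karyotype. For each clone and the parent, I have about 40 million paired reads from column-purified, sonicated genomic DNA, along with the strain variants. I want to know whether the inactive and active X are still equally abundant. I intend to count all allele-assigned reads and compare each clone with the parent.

Read counts measure chromosome abundance only if each copy is equally likely to yield reads. In Hi-C this can fail, because pairs within a chromosome can overcount the inactive X (Xi), plausibly through its folding. The excess can be larger in edited clones than in their parent, so an estimate from Hi-C should use only pairs joining different chromosomes.

Your reads come from purified, sonicated DNA. No contacts were captured, and the way the Xi was folded has no bearing on the counts. Go ahead with all your allele-assigned reads.

1. Align all four libraries in the same way, using a reference masked at the strain variants. Remove duplicates and require a mapping quality of at least 30.
2. Assign each fragment to B6 or spretus by its variants, counting it once and discarding conflicting assignments. Leave out the deleted interval in every sample.
3. Calculate B6/spretus for each autosome. Remove clear outliers from the baseline, since cultured fibroblasts can be aneuploid.
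4. Calculate Xi/Xa = (B6 X count / spretus X count) / (B6 autosomal total / spretus autosomal total), where Xa is the active X and the totals cover the retained autosomes. This corrects general allelic mapping bias.
5. Divide each clone's value by the parent's. That is sound here because the parent has one of each X and any remaining mapping bias should be shared.
6. Judge the result against the spread of autosomal ratios normalized in the same way. Expect about 1 for balance, 2 for an extra Xi, 0.5 for an extra Xa and 0 for Xi loss. Mixed populations give intermediate values.

Treat a clear departure as evidence of a real imbalance. A ratio cannot distinguish one of each X from two of each, so karyotype the clones you keep if absolute numbers matter.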